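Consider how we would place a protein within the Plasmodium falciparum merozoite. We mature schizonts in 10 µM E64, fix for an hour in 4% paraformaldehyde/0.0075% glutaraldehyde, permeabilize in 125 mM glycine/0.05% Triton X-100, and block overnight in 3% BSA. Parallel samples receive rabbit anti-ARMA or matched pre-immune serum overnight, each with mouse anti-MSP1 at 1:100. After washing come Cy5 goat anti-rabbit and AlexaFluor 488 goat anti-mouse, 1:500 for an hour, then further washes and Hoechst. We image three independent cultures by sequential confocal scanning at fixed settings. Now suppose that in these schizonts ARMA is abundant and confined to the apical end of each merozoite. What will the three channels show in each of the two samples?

In the anti-ARMA sample, we will see a bright Cy5 spot at one end of each merozoite, an AlexaFluor 488 outline where MSP1 coats its surface, and a Hoechst-stained nucleus inside. The pre-immune sample will show the same outlines and nuclei, with only faint Cy5 background.

E64 blocks egress while allowing segmentation to finish, so the merozoites remain packed together and their MSP1 outlines resemble a bunch of grapes. Triton lets the antibodies reach internal structures. Because the nucleus lies towards the rear of each merozoite, the ARMA spot will sit apart from it, at or just inside the opposite tip. The merozoites point in different directions, so some spots will fall outside any single optical section.

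Could the anti-rabbit secondary produce those spots by sticking directly to fixed parasites? To mislead us, it would have to survive blocking and washing, concentrate at the apex, and do so only in the anti-ARMA sample. Yet both samples receive the same secondary at the same dilution and are imaged at the same settings, so any direct binding would appear equally in both. After an overnight BSA block, we expect it to be weak and diffuse beside the signal from an abundant, concentrated protein.

Across the three cultures, we will therefore find apical Cy5 spots only with the immune serum, placing ARMA at the apical end of the merozoite.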